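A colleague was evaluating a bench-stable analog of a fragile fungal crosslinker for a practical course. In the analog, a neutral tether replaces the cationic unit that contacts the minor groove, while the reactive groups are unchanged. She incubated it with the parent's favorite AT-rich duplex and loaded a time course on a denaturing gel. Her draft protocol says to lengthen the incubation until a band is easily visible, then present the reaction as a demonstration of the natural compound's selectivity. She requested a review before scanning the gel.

No band on this gel can establish shared selectivity. The cationic unit may have both secured AT binding and obstructed GC binding. Without it, the preference could flip, and prolonged incubation would merely force a reaction at a poor site.

She should add matched, single-site duplexes bearing one or two GC substitutions at central, reacting and flanking positions, then test parent and analog under matching conditions. For each compound, she should pick an exposure that leaves its best duplex unsaturated. She can then rank its substrates by crosslinked intensity over combined crosslinked and uncrosslinked intensity. A reversal could be as plain as strong and faint bands trading places.

Heat depurination followed by piperidine cleavage and fragment analysis will identify the modified bases, including single-strand adducts. Intact mass will test the proposed product without distinguishing isomers.

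The demonstration is justified only if both compounds favor, reject and modify the same sites. Support for such flips is limited and other causes remain possible, so she should check before describing the analog either way.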